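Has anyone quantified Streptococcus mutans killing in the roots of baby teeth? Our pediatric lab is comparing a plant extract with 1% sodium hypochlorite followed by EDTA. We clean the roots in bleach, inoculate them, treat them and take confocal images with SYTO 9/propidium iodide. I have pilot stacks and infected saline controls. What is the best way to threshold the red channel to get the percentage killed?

**Accepted answer:** Dentin that has met hypochlorite can fluoresce red with these dyes even when it holds no bacteria. Collagen breakdown, aggravated by EDTA, probably lets it trap stain. The glow diminishes with depth and looks convincingly like disinfection, so simple thresholding could make your extract seem unfairly weak.

Drop the bleach cleaning first, because no rinse restores the matrix. Instrument with saline, open the tubules with the briefest effective application of sonically activated 17% EDTA, and finish with ultrapure water.

For your hypochlorite arm, assume the red percentage may run high. Support for this is chiefly qualitative and from a single laboratory, so check it in primary teeth. Give uninoculated roots each entire treatment and photograph corresponding depths and root levels without changing settings. Undamaged saline controls cannot substitute.

Build your scoring rule at high magnification, keeping cells within tubules and discarding halos and diffuse color. It should return virtually no dead bacteria in uninoculated roots. If no rule passes, describe the imaging as confounded and use colony counts, which are unaffected.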